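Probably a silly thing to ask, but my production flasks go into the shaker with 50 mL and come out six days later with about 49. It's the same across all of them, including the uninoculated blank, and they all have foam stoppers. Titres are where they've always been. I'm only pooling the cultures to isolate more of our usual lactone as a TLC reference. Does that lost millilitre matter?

No, it doesn't matter. Losing 2% over six days is ordinary evaporation through foam stoppers, as your blank shows. Go ahead and pool the cultures and extract your lactone as usual.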